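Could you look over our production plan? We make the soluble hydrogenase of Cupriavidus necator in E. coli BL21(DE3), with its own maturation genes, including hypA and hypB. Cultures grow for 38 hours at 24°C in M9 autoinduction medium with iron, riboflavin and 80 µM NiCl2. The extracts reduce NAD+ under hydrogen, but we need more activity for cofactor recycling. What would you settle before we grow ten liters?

Settle the nickel dose first. Generous supplementation seems sensible because BL21 imports nickel poorly, but for this enzyme in this medium, 1 µM generally suffices even without a permease. At 25–100 µM, expect no gain or some loss.

1. Grow triplicate flasks with 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, and record their growth.
2. Harvest them together and lyse under argon with 50 mM succinate.
3. Measure H2-dependent NAD+ reduction at 340 nm, including 5 µM NADH to remove the lag.
4. Scale up with the lowest dose that reaches maximal specific activity. Good extracts give about 2–3 U/mg.

If you still need more, co-express the permease HoxN1 and recheck the dose. It can double or triple activity, which extra nickel will not do.

Please keep the high doses in your series. Results are mixed between labs, and the related regulatory hydrogenase, induced with IPTG, can improve up to 100 µM. Nobody knows why the systems differ, so confirm that 1 µM is enough in yours.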